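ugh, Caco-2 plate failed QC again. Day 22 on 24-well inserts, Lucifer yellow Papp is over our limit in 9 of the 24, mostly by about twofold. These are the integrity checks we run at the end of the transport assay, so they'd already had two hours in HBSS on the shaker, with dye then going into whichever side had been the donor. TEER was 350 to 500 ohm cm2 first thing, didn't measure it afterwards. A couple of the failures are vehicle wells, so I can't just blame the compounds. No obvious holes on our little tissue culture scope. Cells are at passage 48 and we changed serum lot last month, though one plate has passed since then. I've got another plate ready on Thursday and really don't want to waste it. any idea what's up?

My best bet is that the monolayers are being damaged during the assay. Your starting TEER was respectable and vehicle wells failed too, though it's worth checking whether the failures started nearest 350.

1. Handling is likeliest. Washes and the final dye change can nick or lift patches too small to see. Leave a little liquid behind, pipette gently down the wall and never let inserts sit dry. Empty the basolateral side first and refill the apical side first, so pressure doesn't push cells off the filter.

2. Dye direction could matter. If failures cluster in basolateral donor wells, check liquid levels and that the Papp calculation uses the apical receiver volume. Using the basolateral volume would inflate it severalfold. Run the check apical to basolateral in every well, after rinsing both sides.

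3. Buffer or shaking may be stressing them. Confirm the HBSS contains calcium and magnesium, buffer it with 10 to 25 mM HEPES at pH 7.4, and keep everything at 37°C. Failures around the edge suggest cooling or evaporation. Try about 50 to 100 rpm if you shake faster.

4. Serum or passage could be making the junctions fragile. One passing plate makes this less likely without excluding it.

Today, map the nine failures by direction, position and starting TEER. Then, before committing Thursday's plate, spend six inserts: two straight into Lucifer yellow, two through a mock assay without shaking, and two with shaking. Move them to a separate plate so the rest stay in medium, and measure TEER before washing, after washing and at the end, at matched temperature.

A big drop after washing points to handling, a gradual decline in both mock groups to buffer, and failure only with shaking to the shaker. If all pass, run your priority compounds on the other eighteen. If even the direct pair leaks, hold the compounds, thaw an earlier passage and compare serum lots.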